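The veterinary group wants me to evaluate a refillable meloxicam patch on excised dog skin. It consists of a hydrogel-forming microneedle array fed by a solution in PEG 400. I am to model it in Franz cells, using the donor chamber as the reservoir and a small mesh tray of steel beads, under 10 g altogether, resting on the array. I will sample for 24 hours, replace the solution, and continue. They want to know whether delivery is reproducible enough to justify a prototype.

The tray lets liquid through, which a solid weight would not, but nothing fastens it. On neonatal pig skin, that sort of loading under PEG 400 can yield good cells mixed with cells that deliver nothing. The failures have an imprint on the skin and displaced, unswollen needles, which presumably came out before they could swell. PEG 400 does not swell the hydrogel and takes little drug through skin unaided, so an array outside the skin is nearly useless. If dog skin behaves similarly, I could reject a sound patch as erratic.

I will settle the mounting first.

1. I will prepare several cells for the tray and several for a clamped grid, using comparable skin and the same insertion force and time.

2. In each grid cell, I will place a 0.5 mm steel spacer ring around the inserted array to give it room to swell.

3. I will cover it with a steel grid 28 mm in diameter and 0.5 mm thick, with roughly 60 mm² of openings, either round or cross-shaped. These dimensions keep most arrays in pig skin for a day, and I will adjust them if our patch needs it.

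4. I will clamp the grid between the donor chamber and the skin, and only then add 1 mL of meloxicam solution. The tray cells get the same dose.

5. I will follow the full schedule, including the refill, since holding for one day does not guarantee holding through a second.

6. On dismantling, I will note whether each array is embedded and match that to its delivery. A zero under a loose array will be reported as a restraint failure and will not count against meloxicam.

Inspection will remain part of every run. If all the tray arrays stay in, I will evaluate the patch with trays. If any come loose and the grid is more reliable, I will evaluate it with the grid.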